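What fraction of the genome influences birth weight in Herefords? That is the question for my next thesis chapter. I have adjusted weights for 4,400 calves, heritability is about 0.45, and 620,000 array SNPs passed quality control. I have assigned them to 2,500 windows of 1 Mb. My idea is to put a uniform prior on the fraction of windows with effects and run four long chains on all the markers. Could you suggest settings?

All four chains could agree on a fraction near one and be wrong. At your ratio of markers to calves, a common-variance model can recruit windows that probably just fit noise. Window-specific variances instead strand the fraction, P, near its start.

1. Thin evenly to roughly 50,000 SNPs. The proportion of windows containing causal loci is unchanged.
2. Fit one common variance with prior mean Va/(H × P₀ × 2,500 × k), using additive variance Va, mean heterozygosity H, starting fraction P₀ and k = 10. Give SNPs in an included window of m markers inclusion probability min(1, k/m).
3. Split your chains between starts of 0.04 and 0.4. Sample P from Beta(1 + w, 2,501 − w), where w windows are currently included.
4. Question any estimate that mirrors its start or nears one. Validation so far is by simulation only, so test known fractions on your own genotypes. If that fails, thin more or report several assumed values.
5. Hold P at the pilot mean and restore all markers, setting k = 2 and recomputing the variance prior. Rerun at both credible limits.

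Your chapter should quote the pilot's estimate and interval.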